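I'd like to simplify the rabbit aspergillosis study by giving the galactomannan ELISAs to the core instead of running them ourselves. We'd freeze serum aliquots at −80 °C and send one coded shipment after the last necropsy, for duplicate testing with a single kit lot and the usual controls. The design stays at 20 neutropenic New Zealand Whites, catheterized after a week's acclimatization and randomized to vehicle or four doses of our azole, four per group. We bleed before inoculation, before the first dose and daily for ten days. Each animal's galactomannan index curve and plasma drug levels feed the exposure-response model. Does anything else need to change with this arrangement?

Galactomannan keeps well in serum at −80 °C, and aliquoting avoids repeated thawing. Coded duplicates tested with one kit lot should make the curves more comparable. Dosing is fixed by randomization, so no treatment decision appears to need a same-day result.

What, then, could leave you with valid plates and an unusable model? With one final shipment, you will first see the pre-inoculation values after every rabbit is dead. Running the assay yourselves would at least give you the chance to notice an animal that was positive before infection.

Is that a realistic risk? Rabbits eat hay and plant-based pellets that can carry fungal galactomannan or cross-reacting material, and this can produce serum reactivity without aspergillosis. Some antibiotics and fluids used in supportive care can also contribute. I cannot tell whether your animals are affected, but a shared supply could affect many at once. Kit controls would still pass, because the assay would be correctly detecting material in the serum.

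Could you just subtract each baseline? That would help with a small, steady background. Dietary antigen may instead vary as sick animals stop eating or immunosuppressive treatment damages the gut, and the index becomes nonlinear at high values. A falling background could resemble a drug response, while a persistent one could hide clearance. Excluding animals afterwards is also costly when losing two halves a dose group.

The acclimatization week offers a chance to find this out before catheters, immunosuppression and drug have been spent. An early negative result cannot exclude later interference, but it would address the background you can still do something about.

Give the ELISAs to the core, with one addition: send a serum sample from each rabbit during acclimatization, on the study diet, and obtain the results before catheterization. If they are negative, proceed with the single final shipment. Replace isolated animals that remain positive on retesting, and if several are positive, change the suspect feed or bedding and delay the start until their values fall.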